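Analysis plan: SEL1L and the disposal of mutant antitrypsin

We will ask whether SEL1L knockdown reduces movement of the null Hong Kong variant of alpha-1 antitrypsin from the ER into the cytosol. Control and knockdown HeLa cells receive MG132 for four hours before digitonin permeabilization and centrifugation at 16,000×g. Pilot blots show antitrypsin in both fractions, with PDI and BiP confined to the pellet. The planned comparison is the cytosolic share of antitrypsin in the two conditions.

The primary outcome will come from a further spin of each supernatant at 100,000×g for 30 minutes at 4°C. The first spin leaves transport vesicles suspended even when PDI and BiP pellet completely, so a change in trafficking could masquerade as a change in retrotranslocation.

After adjusting for cell equivalents, we will calculate S100 / (S100 + P16 + P100), where S and P denote supernatant and pellet at each speed. We will accept an S100 only if it contains Hsp90 and lacks ERGIC-53, PDI and BiP.

Both supernatants will receive trypsin at 0.3 mg/ml for one hour at 4°C, with and without Triton X-100. Signal that sediments and requires detergent for digestion will be classed as enclosed. Its share cannot be predicted, so we will measure it in each condition.

Samples lacking both clearance and digestion will provide only upper bounds on extracted free protein. Our outcome excludes aggregated and surface-bound protein and reflects accumulation under MG132. Any claim of retrotranslocation will also require evidence of glycan addition and removal.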